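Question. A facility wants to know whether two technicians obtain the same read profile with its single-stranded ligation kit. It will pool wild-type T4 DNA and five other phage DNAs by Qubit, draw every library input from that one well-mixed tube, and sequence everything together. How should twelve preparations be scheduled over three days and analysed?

Model answer. One assay is being applied to chemically different forms, and may register some poorly. Antibodies can likewise stain a free protein subunit yet, for unknown reasons, miss the precursor containing it.

Here Qubit probably under-reads T4's glucosylated, hydroxymethylated DNA about threefold. Ligation, unlike displacement amplification, retains much of the resulting surplus, so T4 may take over twice its nominal share.

This misleads only when reads are compared with nominal inputs. The technicians are being compared with each other, and both receive the same mixture. Keep the pool as planned, have each prepare two libraries daily, and compare uncorrected read shares between technicians, treating day as a block.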